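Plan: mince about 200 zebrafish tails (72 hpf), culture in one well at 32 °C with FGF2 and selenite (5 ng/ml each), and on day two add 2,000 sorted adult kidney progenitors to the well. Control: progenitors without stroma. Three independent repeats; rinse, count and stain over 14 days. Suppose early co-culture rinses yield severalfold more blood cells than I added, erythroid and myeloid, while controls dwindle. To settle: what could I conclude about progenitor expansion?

At 72 hpf, the zebrafish tail contains the caudal haematopoietic tissue, the main site of blood production at that stage. Mincing it releases stromal cells together with stem and progenitor cells, erythrocytes, neutrophils and macrophages. After two days without passaging, the well is still a primary culture of blood-forming tissue, and rinsing collects loose cells whatever their origin.

The question is whether those embryonic cells are numerous enough to matter. As a rough estimate, just 50 surviving blood cells per tail would give 10,000 cells, five times the adult input, before any division. Tails could easily supply that many, and their progenitors may keep producing more. The carry-over would be both erythroid and myeloid, and most abundant in early rinses, which is exactly the pattern supposed.

The control does not resolve this, because omitting the stroma also omits the embryonic blood. Its decline shows only that the adult progenitors fare poorly alone. Routine stains will not reliably assign origin, and three repeats would reproduce the same carry-over three times.

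I therefore could not conclude that the adult progenitors expanded. They may have, but I could get the same counts if every one of them had died.

To settle it, I will sort progenitors from a ubiquitously labelled donor, such as ubi:GFP, and plate them on unlabelled stroma. I will count labelled cells by flow cytometry with counting beads, including an adherent-cell harvest at the end. Matched stroma-only wells, rinsed on the same schedule, will show the embryonic contribution. Passaging the stroma until its rinses are essentially free of blood cells will reduce that background.

A rise in donor-labelled cells above 2,000 would demonstrate proliferation. To claim expansion of progenitors themselves, I would also need more donor-derived colony-forming cells coming out than went in.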